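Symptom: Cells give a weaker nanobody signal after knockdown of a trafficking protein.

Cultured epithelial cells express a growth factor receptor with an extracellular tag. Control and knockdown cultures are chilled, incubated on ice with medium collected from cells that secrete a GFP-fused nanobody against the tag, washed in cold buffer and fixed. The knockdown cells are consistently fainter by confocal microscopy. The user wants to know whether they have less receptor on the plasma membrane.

Likely cause: The knockdown cells have less surface receptor.

Dimming is ambiguous when nanobody is supplied continuously to warm, living cells, as in an animal that secretes it. Label then enters with the receptor and can accumulate until it outweighs the surface signal, so reduced endocytosis makes cells fainter. These cultures, however, met the nanobody only on ice and were washed and fixed without a warm incubation. Endocytosis is effectively stopped in the cold, so no labeled internal pool could build up. Brightness can be read as surface abundance in the usual way.

Procedure:

1. Label all cultures in parallel with one batch of nanobody medium, using the same incubation time and washes. Titrate the batch to make sure that binding is near saturation.
2. Include cells lacking the extracellular tag to measure autofluorescence and nonspecific binding.
3. Acquire all images with identical settings, and avoid saturated pixels.
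4. Outline intact cells using transmitted light or an independent stain, so that faint cells are not overlooked.
5. Sum the green intensity for each cell and subtract the untagged background. If cell size differs between conditions, also report intensity per unit of membrane.
6. Divide the mean corrected knockdown signal by the mean corrected control signal. Repeat with independent cultures, and report the ratio with a confidence interval across those repeats.
7. Confirm the knockdown, and measure total receptor by immunoblot. An unchanged total suggests that receptor has been redistributed, while a lower total suggests reduced synthesis or increased degradation.

Report a ratio reliably below one as a decrease in surface receptor. Working out whether delivery, recycling or removal has changed takes further experiments, but the surface measurement needs no correction for internalized label.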